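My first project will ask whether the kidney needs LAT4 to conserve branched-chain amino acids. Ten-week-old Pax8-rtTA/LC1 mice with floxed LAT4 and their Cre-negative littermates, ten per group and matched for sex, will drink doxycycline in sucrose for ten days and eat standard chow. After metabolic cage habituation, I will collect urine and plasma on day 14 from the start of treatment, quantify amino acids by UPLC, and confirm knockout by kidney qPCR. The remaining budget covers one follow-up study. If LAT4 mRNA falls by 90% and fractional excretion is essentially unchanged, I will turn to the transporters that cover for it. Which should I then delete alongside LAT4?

Before choosing a partner, we need unchanged excretion to mean that the tubule is managing without LAT4. Doxycycline can affect the kidney and gut flora, and sucrose water can displace chow and lower protein intake. However, both groups receive them, we have four days of washout, and fractional excretion accounts for filtered load. Pax8-rtTA can also act in some hepatocytes, but our plasma measurements would reveal a resulting shift in amino acids. Cre toxicity is unmatched in the controls, although tubular injury should cause amino acid loss and is unlikely to conceal it.

The induction schedule has another consequence, because it sets how long existing protein has to disappear. Recombination stops the supply of new message while leaving LAT4 already in the basolateral membrane untouched. We sample at most fourteen days after deletion, in cells that rarely divide, and we do not know the protein's half-life. If it were a week, purely for illustration, at least a quarter would remain. The residual 10% of mRNA could also represent unrecombined cells. Since reabsorption has spare capacity on standard chow, that much transporter might keep the urine normal. A 90% fall in mRNA therefore fits both compensation and incomplete loss of LAT4 function.

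If the protein really is gone, TAT1 is a sensible partner. It exports aromatic amino acids, which can re-enter through LAT2 in exchange for branched-chain ones, providing another route for net efflux. But that argument cannot tell us whether there is any compensation to explain.

We should not commit to a second deletion on this result, as we would risk spending our only follow-up on an incomplete knockout. Let's save kidneys from this cohort and stain for LAT4 in the proximal tubule. If protein persists, the follow-up should be a longer wait after induction, and only if it is absent should we delete TAT1.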